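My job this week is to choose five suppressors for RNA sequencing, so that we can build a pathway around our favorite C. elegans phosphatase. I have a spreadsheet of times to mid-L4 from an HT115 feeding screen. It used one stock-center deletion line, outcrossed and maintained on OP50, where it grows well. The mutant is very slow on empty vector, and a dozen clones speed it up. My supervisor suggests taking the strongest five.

The line is already slow on empty vector, and only one allele ties that to our phosphatase. Background mutations can hide on OP50 and become severe on HT115 without RNAi, as RB2355's copper-importer mutation does. We might build the wrong gene's pathway.

Before ranking, I'll time several outcrossed lines, wild type and an independent null on OP50 and pure empty-vector HT115, using bleached eggs because 1% OP50 can obscure the defect. If the independent null grows normally, these clones probably suppress something else. Only hits confirmed in both alleles go to sequencing.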